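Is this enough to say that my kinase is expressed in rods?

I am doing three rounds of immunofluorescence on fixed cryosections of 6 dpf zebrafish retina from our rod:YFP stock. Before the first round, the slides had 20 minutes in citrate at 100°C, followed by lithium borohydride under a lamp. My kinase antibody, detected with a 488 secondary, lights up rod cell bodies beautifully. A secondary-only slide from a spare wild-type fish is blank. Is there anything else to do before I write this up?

Yes, because those rods might look just as green without any antibody. YFP and DsRed can remain fluorescent through both of your treatments, even though the heating can eliminate GFP fluorescence. Your wild-type control had no YFP to begin with, so it cannot reveal this. For now, you do not know whether rods express the kinase.

Repeat the stain on fresh sections with a far-red secondary, and take the secondary-only control from the rod:YFP stock. Alternatively, stain non-transgenic siblings and identify rods with an antibody. Claim expression only if a validated primary gives rod signal in one of those arrangements and omitting it removes the signal.

Also check how your stock behaves, since experience is mixed across labs. Capture unstained transgenic sections before and after the full pretreatment, at the exposure used for the kinase, and compare them with an identically treated non-transgenic sibling. Unless the two end up equally dim, keep 488 dyes out of all three rounds. The remaining YFP will give you a useful rod outline throughout.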